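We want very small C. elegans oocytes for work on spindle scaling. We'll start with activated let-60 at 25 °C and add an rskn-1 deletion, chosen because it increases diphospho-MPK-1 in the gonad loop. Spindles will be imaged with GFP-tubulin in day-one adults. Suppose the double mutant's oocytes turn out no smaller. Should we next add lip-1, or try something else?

You're choosing ingredients by an early indicator, although what you need comes several steps later. Such indicators flatter any intervention that spares the beginning of a process and impairs the rest. Users of LOVTRAP meet this when they try to return a light-released protein to mitochondria. The sensor recovers quickly in the dark, but recapture can fail, probably in part through aggregation of the anchor.

For you, phosphorylation is the sensor and oocyte size is the unfinished job. Expect the double's oocytes to be larger than those of let-60 alone, which would cost you the cells you wanted. Despite its loop staining, rskn-1 loss suppresses activated Ras and enhances the large oocytes of weak mpk-1. RSKN-1 may carry both the signal and its negative feedback, though that is unproven.

So go back to let-60 alone, and stop treating bright loops as extra output. Look for partners with precocious staining in early pachytene, the region linked to Ras-driven small oocytes. Cross each into activated let-60 and weak mpk-1, measure oocytes at 20 and 25 °C, and keep those that enhance the former and suppress the latter. Laboratories disagree on whether lip-1 loss raises or lowers germline signaling, so use it only if your strain passes those tests.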